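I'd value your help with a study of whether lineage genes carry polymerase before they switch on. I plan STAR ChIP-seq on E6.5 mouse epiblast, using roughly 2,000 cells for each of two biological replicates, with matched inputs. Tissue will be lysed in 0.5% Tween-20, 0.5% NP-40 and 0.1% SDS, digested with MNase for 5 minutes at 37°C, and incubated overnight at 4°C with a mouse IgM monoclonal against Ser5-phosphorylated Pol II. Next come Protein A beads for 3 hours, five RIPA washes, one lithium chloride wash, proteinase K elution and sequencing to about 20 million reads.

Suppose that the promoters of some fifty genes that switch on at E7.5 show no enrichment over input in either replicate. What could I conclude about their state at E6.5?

Let's follow one polymerase sitting at a lineage promoter. We lyse its cell, its nucleotides diffuse away, and MNase cuts the surrounding DNA. Without crosslinking, could it fall off overnight? A loosely bound initiation complex might, but an engaged, paused polymerase grips DNA tightly, so we would expect some to survive and bind the antibody.

Now we add Protein A beads. Protein A captures the Fc region of IgG, but our polymerase is carrying mouse IgM, which generally binds it poorly or not at all. For three hours the complex floats beside the beads, and then we discard it with the supernatant. Six washes remove most of whatever clung weakly, and we sequence background.

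Could low cell number also hide the signal? With 2,000 cells we have roughly 4,000 to 8,000 copies of each promoter, only a fraction occupied. That could cost us weak peaks even with good capture, but more cells or reads would not repair the missing link to the beads. Both replicates would fail alike, while the inputs would look fine.

So we could conclude nothing about those fifty promoters at E6.5, and we should expect active housekeeping genes and Pou5f1 to look flat too. Before using embryos, we should switch to anti-mouse IgM beads, add a rabbit anti-mouse IgM bridge, or use a Ser5-phospho IgG with matching beads. We then test 2,000 embryonic stem cells, with phosphatase inhibitors and an isotype control. Once known active and paused promoters show clear peaks in the epiblast libraries, flat lineage promoters would suggest little stably bound Ser5-phosphorylated polymerase.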